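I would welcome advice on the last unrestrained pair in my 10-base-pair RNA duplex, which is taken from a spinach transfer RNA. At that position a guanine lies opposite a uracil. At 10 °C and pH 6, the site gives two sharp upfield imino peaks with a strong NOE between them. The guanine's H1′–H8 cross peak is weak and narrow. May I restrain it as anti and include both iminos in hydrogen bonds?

Yes, go ahead. Weak NOEs and two upfield iminos can mislead when two guanines face each other and exchange syn and anti roles, broadening the syn peak and leaving one imino exposed. Your guanine's partner is uracil, and the sharp iminos with their strong mutual NOE indicate an ordinary wobble pair. Restrain both bases as anti, bond the guanine imino to uracil O2, and bond the uracil imino to guanine O6. Then calibrate distances and refine as usual. There is no need for a methylated sample.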